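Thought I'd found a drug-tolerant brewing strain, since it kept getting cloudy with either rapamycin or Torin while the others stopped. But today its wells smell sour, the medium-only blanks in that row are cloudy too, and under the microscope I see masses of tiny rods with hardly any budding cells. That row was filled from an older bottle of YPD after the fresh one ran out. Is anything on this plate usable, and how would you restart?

That row has bacterial contamination, almost certainly from the older YPD. Cloudy blanks, a sour smell and tiny rods all fit, and bacteria have no TOR kinase, so they would grow through both drugs. The row tells you nothing about that strain's tolerance, so treat it as untested.

Discard the data from every well that received the old medium. The other rows are usable as preliminary results if they had only fresh YPD, their blanks stayed clear, their vehicle controls grew normally and a few wells show only yeast under the microscope. I'd still repeat them before reporting anything.

1. Save your readings and autoclave the plate. Before discarding the old bottle, incubate a few millilitres at 30°C for two days alongside fresh medium. Growth in the old sample confirms the source.

2. Streak the strain from its frozen stock onto YPD agar, and check a single colony under the microscope before using it. Brewery samples can carry bacteria themselves, so if the stock is mixed, restreak on YPD with about 50 µg/mL chloramphenicol, then go back to antibiotic-free medium.

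3. Make enough fresh YPD for the whole experiment, aliquot it, and incubate one aliquot as a sterility check. Replace any working drug dilutions that touched the old medium or shared tips with it.

4. Inoculate all strains at an OD600 of about 0.05, with triplicate wells at your previous drug doses, matched DMSO controls and blanks in each row. Include one strain that stopped last time to show the drugs are working, and spread each strain across different rows.

5. Read growth over 24 to 48 hours, resuspending first because brewing strains often flocculate. Look at any well that grows in drug under the microscope.

If the clean strain does grow in the drugs, confirm it with a dose series and tenfold serial spots on drug agar, where you can see that the colonies are yeast.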